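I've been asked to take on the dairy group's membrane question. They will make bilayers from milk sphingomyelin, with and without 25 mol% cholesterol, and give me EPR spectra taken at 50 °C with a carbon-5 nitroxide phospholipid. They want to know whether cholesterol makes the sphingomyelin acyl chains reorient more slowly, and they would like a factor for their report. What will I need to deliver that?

I need evidence that the label and the sphingomyelin respond alike. In simulations of fluid DPPC with 30 mol% cholesterol, a carbon-5 label slows about twofold, but the host segment becomes strongly ordered with its effective time almost unchanged. Copying the label's factor would give a slowdown that the host's fitted time doesn't show. Labs get differing results, and my lipid and sterol fraction are different, so I must check this bilayer.

I'll simulate it, label included, with and without cholesterol at 50 °C. The choice of axis affects the answer, so I'll match them, using the cross product of the two N–C bonds for the label and of the two C–H bonds at acyl carbon 5 for the host.

For each unit axis I'll calculate C(t) = ⟨P2(u(0)·u(t))⟩, averaged over molecules and starting times, and keep running until it plateaus. Then I'll fit (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S², recording order S and effective time wτ1 + (1 − w)τ2 in separate columns. Independent runs will give me errors on each with-to-without-cholesterol time ratio.

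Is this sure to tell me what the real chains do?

No. It tells me whether label and host agree in my model. The DPPC picture comes from one force field, and its cause is unsettled. The host might slow in motions that an averaged time or a short run hides.

So I'll also predict spectra and compare them with the group's. Twelve labels for 100 ns each is workable, though I must confirm that the line shape converges. Broader lines could reflect order as well as slowing. For the host's motion, I'll first try comparing simulated C–H bond dynamics with NMR relaxation.

If the ratios match within small errors, I'll supply the factor for that model and condition. If they differ beyond error, I won't give the label's factor as sphingomyelin's.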